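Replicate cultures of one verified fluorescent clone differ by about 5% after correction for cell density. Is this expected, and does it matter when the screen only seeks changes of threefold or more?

Yes, about 5% is expected, and it won't matter for a threefold screen. Small differences in pipetting, aeration, growth phase and density readings easily produce that much variation. A threefold increase is 200% above the parent, or about 40 standard deviations if your 5% is the coefficient of variation, and a threefold decrease is also easy to resolve provided the signal stays well above background.

Go ahead with one culture per variant, include three or four parent wells and a nonfluorescent control on each plate, and compare variants with their own plate's parent. Set the initial cutoff at about twofold to 2.5-fold so that borderline hits aren't lost, then confirm them in triplicate from fresh colonies.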